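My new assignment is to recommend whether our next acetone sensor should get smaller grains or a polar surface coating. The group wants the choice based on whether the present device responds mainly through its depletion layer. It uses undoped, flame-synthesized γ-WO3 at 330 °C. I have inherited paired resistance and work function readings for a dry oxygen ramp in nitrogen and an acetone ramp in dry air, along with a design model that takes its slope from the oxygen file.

Everything downstream rests on that slope, and it may be meaningless. This oxide's resistance and work function need not track monotonically under changing oxygen, possibly owing to molecular adsorption. A forced fit could invent a dipole effect and send us after coatings. I'll discard that input unless both readings increase reversibly with oxygen and ln R is straight against φ. Meanwhile I'll fit acetone by itself, using ln(R/R_air) = Δφ/(mkT), since that relation can hold anyway. If m is roughly one, depletion is a reasonable design premise, though I won't have excluded dipoles.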